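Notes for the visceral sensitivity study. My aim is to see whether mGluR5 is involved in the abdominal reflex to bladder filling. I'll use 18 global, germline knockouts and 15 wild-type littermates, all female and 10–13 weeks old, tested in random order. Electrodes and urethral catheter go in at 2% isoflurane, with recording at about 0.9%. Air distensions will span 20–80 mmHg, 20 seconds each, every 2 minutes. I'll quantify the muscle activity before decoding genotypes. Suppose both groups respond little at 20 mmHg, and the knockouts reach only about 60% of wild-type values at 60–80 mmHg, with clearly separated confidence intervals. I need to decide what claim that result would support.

The electromyogram measures abdominal muscle recruitment at the end of a pathway running from bladder stretch receptors through spinal and brainstem circuits. If mGluR5 had no bearing on that pathway, knockouts and littermates should give overlapping curves. A 40% deficit at high pressures is a substantial departure, whereas agreement at 20 mmHg says little because both groups are near the floor.

Lifelong deletion could alter other genes or circuit development. To make the result misleading about the receptor, those changes would have to produce most of the deficit while mGluR5 itself normally contributed nothing. Compensation more often conceals a deficit, and a weaker reflex is the expected direction after removing a receptor that enhances excitatory nociceptive transmission. Even a developmental effect would remain a consequence of losing mGluR5, so this limits claims about when it acts without undermining its involvement.

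Greater isoflurane sensitivity in knockouts could also lower the signal, since the reflex depends on anaesthetic depth. Explaining the whole gap would require them to sit consistently deeper at the same concentration. Nothing described indicates that, and comparing breathing rate and pinch responses during recording would readily check it.

The result would support the claim that mGluR5 contributes to the visceromotor response to noxious bladder distension: lightly anaesthetised female mice lacking it respond about 40% less at 60–80 mmHg. The receptor is needed for a full-sized response, although the reflex persists without it. Identifying where it acts, or showing an acute adult requirement, would take conditional deletion or an antagonist.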